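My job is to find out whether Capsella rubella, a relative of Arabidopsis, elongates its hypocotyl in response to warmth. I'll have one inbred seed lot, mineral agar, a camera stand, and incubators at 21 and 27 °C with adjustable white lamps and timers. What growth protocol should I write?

I'm being asked about a species' capacity, but any single protocol tests it against just one background. If that background also steers the growth I measure, a negative result may describe my settings more than my plant.

Here the background is light. In continuous light or long days, Arabidopsis warmed from germination responds strongly at about 10 μmol m⁻² s⁻¹ and scarcely at 100. Yet 100 works very well after a cool start, and short days can permit a large response in bright light. The photoreceptor CRY1 even seems to switch from hindering to helping between regimes. With the cause unknown, I can't assume Capsella behaves alike, but I could plausibly label it insensitive by mistake.

I'll therefore settle brightness, warming time and day length in one pilot. At 10, 40 and 100, in both long and short days, I'll compare four days at the assigned temperature with four cool days followed by four assigned days. Each combination gets its own 21 °C control, at least 30 seedlings per group and three biological replicates. I'll record lengths and percent increases, and grow Columbia Arabidopsis alongside to show which conditions work under our lamps. The final protocol will specify all three settings from whichever combination gives Capsella's clearest response.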